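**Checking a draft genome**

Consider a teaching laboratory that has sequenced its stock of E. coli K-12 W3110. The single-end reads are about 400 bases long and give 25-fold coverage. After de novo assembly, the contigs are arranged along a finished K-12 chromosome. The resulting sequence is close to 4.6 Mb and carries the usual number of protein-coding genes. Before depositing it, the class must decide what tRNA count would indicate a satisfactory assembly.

The appropriate benchmark is about 46 genes, although the finished chromosome carries 86. Tandem tRNA arrays longer than a read interrupt assembly and are commonly omitted altogether, leaving no representative copy. Most tRNAs within rRNA operons are omitted as well. Normal genome length therefore says little about tRNA recovery, and greater coverage does not repair the loss. Accept roughly 39–53 provisionally, then centre this unvalidated range on the median of trusted assemblies from the same pipeline. For a draft outside the range, align it to the reference and look for losses in unique sequence.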